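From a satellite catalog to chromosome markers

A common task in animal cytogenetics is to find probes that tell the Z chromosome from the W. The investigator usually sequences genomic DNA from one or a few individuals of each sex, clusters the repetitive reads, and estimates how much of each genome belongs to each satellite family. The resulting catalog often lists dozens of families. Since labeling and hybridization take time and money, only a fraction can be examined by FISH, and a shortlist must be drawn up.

Begin by normalizing abundances to library size and calculating each family's female/male ratio. If A is its total autosomal amount, and Z and W are its amounts on those chromosomes, then approximately:

R = (A_female + Z + W)/(A_male + 2Z)

Ranking on R alone fails in three ways. Autosomal copies dilute differences, so that with A = 50Z, fivefold enrichment on W gives only 1.08. Equal amounts may lie on different arms. Finally, A varies among individuals, so even the highest ratio, representing megabases of excess, may be autosomal. Filtering by read count will not remove such a family.

Build the shortlist as follows.

1. Reserve at least half the places for families chosen regardless of R, including values near 1.
2. Fill these first with families known from the sex chromosomes of relatives. Next add those sharing a RepeatExplorer supercluster with ribosomal DNA, particularly if silver staining shows a nucleolar organizer on the suspected sex pair.
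3. Complete this share with clearly tandem families, both the most abundant and those at roughly 0.1–0.25% of the genome. Test the top few directly, since they may be diagnostic, dispersed or present at every centromere.
4. Assign the other places to families with R ≥ 2, no male reads or R < 0.75, starting with the most abundant in each direction. Keep strongly female-biased families even below 0.02%. Their ratios are noisy, but they can provide W-exclusive probes.
5. Hybridize several animals per sex, including those sequenced where possible. Score arm, position, site number and intensity. Orient shared signals by two-color FISH with a second marker, and confirm consistency, because Z sites can be polymorphic.

The split and abundance guides are judgments drawn from few species, and support for rare families comes from one with a highly differentiated W. Sequencing more animals reduces false positives but cannot reveal position. Barely differentiated sex chromosomes may have no diagnostic satellite.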